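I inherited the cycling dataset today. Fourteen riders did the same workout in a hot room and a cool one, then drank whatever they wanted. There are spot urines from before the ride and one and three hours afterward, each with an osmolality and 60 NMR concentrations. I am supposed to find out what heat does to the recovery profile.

My instinct is to divide by osmolality, but hot riders probably drank more. If their urine became five times weaker, an unchanging noise floor would come out five times higher, and I would blame heat.

So I'll start with the wateriest samples, checking peaks and counting unquantifiable values per time and room, without filling in constants. Then I'll plot raw concentration against osmolality on log axes, also within groups. Only measurable compounds with slopes around one get divided. Flat ones stay undivided. Lacking a validated cutoff, I'll look at confidence intervals.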